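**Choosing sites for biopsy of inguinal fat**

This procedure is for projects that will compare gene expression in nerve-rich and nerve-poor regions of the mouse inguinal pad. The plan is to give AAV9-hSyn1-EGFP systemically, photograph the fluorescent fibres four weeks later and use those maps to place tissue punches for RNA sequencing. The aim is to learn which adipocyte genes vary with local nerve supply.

1. Validate the map before punching. This vector can miss inguinal axons containing tyrosine hydroxylase (TH) or CGRP, so a well-innervated region could be classed as nerve-poor. Sequencing cannot repair that mistake.
2. Inject pilot mice with the project's batch, dose and route, and wait four weeks. Other labs' results are mixed, so your own vector must be checked.
3. Include a saline-injected mouse, because autofluorescence can pass for weak labelling.
4. Co-stain for GFP, TH and CGRP. The markers expose missed axons, which anti-GFP staining does not bring back.
5. Follow each marker's fibres across the pad and look for reporter in them. If both classes are covered, keep hSyn1 and begin mapping.
6. Otherwise, test EF1α, which labels both classes in this depot. Match the capsid, reporter, dose and route so that the promoters can be compared fairly.
7. Rank coverage above background, since coverage determines where the punches go. If EF1α reveals the missing classes, map with it. If neither vector does, examine the injection, titre and capsid before collecting RNA.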